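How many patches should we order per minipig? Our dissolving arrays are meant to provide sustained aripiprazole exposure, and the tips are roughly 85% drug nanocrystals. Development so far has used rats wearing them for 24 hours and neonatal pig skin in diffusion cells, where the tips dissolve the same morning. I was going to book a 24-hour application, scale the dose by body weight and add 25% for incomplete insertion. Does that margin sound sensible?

Test 24, 48 and 72 hours of wear on live minipigs before fixing the number. Tips so rich in poorly soluble drug may stay attached for days, probably because that skin supplies little water. An extra day can turn almost no delivery into a substantial share of the load, which a 25% margin cannot cover.

Use your final patch and dressing. Check removed arrays for surviving tips, and measure drug on arrays, dressings and wipes. If possible, image penetration to exclude shallow insertion. Subtracting recovered drug from the load gives only the maximum possible delivery.

Collect plasma immediately before removal, several times soon after, daily for seven days and weekly from there. Divide the patch's area under the curve per milligram loaded by the intravenous area per milligram injected to get the absorbed fraction.

Base your order on the earliest tolerated removal time with no remaining tips, stable residual drug and continuing exposure. Supporting data are sparse and animals vary widely, so two days may not suffice for your formulation.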